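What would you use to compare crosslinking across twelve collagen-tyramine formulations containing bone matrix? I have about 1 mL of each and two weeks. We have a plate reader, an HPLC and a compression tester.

I would use compression modulus as the main comparison, backed by swelling measured on the same gels. Bone matrix autofluoresces and scatters light, so plate fluorescence could rank your formulations by bone content instead of crosslinking.

From each millilitre, cast four 100 µL discs, 6 mm across and about 3.5 mm tall, plus three without peroxide. That leaves 300 µL for losses and repeats. The controls matter because collagen gels by itself and bone particles can stiffen it without any new bonds. Mix just before each casting so particles cannot settle, cure for an hour at 37 °C, and equilibrate overnight in PBS.

Measure each disc, compress it wet at about 1 mm/min, and take the slope between 5 and 15% strain. Try a practice gel first, because a 1 kPa disc this size gives only about 3 mN at 10% strain. Afterwards, blot and weigh the discs, rinse out the salt, dry them and weigh again. Higher modulus and lower swelling relative to each formulation's own control together indicate more crosslinking. Record any controls too weak to handle.

If your load cell cannot resolve those forces, use collagenase resistance instead. Start around 0.1 mg/mL in calcium-containing buffer at 37 °C and compare the fraction of hydroxyproline released at 1, 4 and 24 hours on the plate reader. Bone collagen contributes too, so keep the same controls.

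HPLC is better if you need a chemical measure and have a fluorescence detector. Hydrolyse the dried discs in 6 M HCl at 110 °C for about 20 hours, dry off the acid, and separate on C18 with detection near 285/410 nm in an acidic mobile phase. Your main product is dityramine, so make a retention reference from tyramine, HRP and peroxide. Peak area per milligram of collagen-tyramine gives a relative ranking.

Spend the first three days on practice gels, test all twelve by day seven, and keep week two for repeats or HPLC.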